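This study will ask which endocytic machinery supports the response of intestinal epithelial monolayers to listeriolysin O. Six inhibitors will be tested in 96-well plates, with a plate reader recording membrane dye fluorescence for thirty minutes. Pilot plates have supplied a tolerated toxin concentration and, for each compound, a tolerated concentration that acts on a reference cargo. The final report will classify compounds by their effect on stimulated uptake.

No compound will be classified as ineffective until its combination with toxin passes a membrane integrity check. Individually tolerated agents can be damaging together, and whole-well fluorescence cannot distinguish continued endocytosis from signal associated with injury. Evidence for this interaction is confined to chlorpromazine with pneumolysin in glia, so we will test for it without assuming it.

Each compound will be crossed with the pilot toxin concentration and three successive twofold dilutions, alongside vehicle, compound-only and toxin-only wells. Matched wells for every condition will be imaged during the reading period to count propidium iodide-positive nuclei as a fraction of all nuclei.

A pairing will qualify if toxin stimulates uptake, permeabilization stays under about 5%, and the compound adds no damage. Sensitizing compounds will be assessed at lower toxin concentrations with matched cytotoxicity, or replaced if none qualifies.

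The endpoint will be the area under R(t), defined as F(t)/F(0) with toxin divided by F(t)/F(0) in toxin-free wells given the same pretreatment. Comparisons will be made within plates.

Failed inhibition accompanied by extra damage will be recorded as uninterpretable. Claims of independence will require several unrelated, validated perturbations to fail across qualifying doses.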